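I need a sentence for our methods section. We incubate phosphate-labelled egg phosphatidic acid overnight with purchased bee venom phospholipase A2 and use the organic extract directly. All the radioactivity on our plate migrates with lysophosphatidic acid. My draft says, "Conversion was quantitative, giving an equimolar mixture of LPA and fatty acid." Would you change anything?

Hold that sentence, because the plate establishes neither claim. The enzyme may carry phosphatase activity that turns LPA into unlabelled monoglyceride and sends the label into the water. How much is uncertain, so repeat the digest beside an enzyme-free blank. Remove aqueous LPA with butanol, count the remaining phosphate, subtract the blank and divide by input counts to get the fraction dephosphorylated. Also develop the extract beside a monoglyceride standard in hexane/diethyl ether/acetic acid (60:40:1) and stain with primuline. Keep your wording only if phosphate release and monoglyceride are both negligible.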